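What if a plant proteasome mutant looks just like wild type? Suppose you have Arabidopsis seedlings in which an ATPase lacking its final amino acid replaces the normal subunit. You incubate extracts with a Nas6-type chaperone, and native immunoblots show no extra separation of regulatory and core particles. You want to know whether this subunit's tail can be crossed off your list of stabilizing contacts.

This result leaves the question open, because most of the terminal HbYX motif is still present. In budding yeast, the same small truncation can hide the contribution of Rpt2, which shows up when all three motif residues are deleted. Treat that as a possibility for any of your plant tails. The chaperone might also be unable to expose a defect in plant proteasomes.

Make a line lacking the whole motif. Before challenging it, verify that the seedlings are viable and yield enough 26S, and have a conditional or milder allele to fall back on.

Next, immunoblot both deletions beside wild type and a mutant known to be sensitive, using 0, 1 and 10 μM chaperone as starting doses. Without a responding control, blank results cannot tell you that the assay works.

Where both deletions dissociate, use either at the dose that works. Where only the complete one does, switch to it. Where neither does but the control responds, leave the tail on your list until you have measured affinity or gating.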